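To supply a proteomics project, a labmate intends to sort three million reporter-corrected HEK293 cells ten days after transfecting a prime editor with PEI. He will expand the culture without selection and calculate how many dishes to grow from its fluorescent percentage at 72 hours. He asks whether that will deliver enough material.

Size the expansion from a replicate pilot read on day ten, and swap PEI for a gentler reagent such as TransIT-LT1. His present calculation will underestimate the dishes needed. Corrected cells lose considerable ground in unselected HEK293 cultures after 72 hours, especially following PEI, although they keep their edit and grow normally once sorted and recovered.

The swap improves editing but only partly prevents that loss. He should divide three million by the pilot's day-ten fraction, obtained with the new reagent, allow for sorting losses, and grow that many cells.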